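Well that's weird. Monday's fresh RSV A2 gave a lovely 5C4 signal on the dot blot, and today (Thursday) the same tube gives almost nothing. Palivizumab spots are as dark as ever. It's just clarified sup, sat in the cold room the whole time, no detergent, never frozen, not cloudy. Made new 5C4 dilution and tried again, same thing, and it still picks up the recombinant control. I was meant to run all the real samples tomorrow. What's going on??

Most likely your prefusion F has flipped to postfusion, which on A2 can be nearly complete within three days at 4 °C. 5C4 needs prefusion F, while palivizumab binds both forms, and your recombinant control clears the antibody. That tube won't recover.

- Today, blot it beside a fresh, unsonicated harvest or just-thawed aliquot, using twofold dilutions and both antibodies, since saturated palivizumab spots can hide antigen loss.
- If only the fresh material binds 5C4, go ahead tomorrow. If neither does, hold off and check the membrane and drying time against Monday's, as recombinant F is usually stabilized and more forgiving.
- Blot real samples on harvest day, or snap-freeze single-use aliquots with sucrose at -80 °C, testing one thaw first. Fixing fresh virus (about 0.05% formaldehyde, 12 to 24 hours, room temperature) can also help, but titrate first, since too much destroys binding.

If your real samples have also sat cold, test one today, as they may need recollecting.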